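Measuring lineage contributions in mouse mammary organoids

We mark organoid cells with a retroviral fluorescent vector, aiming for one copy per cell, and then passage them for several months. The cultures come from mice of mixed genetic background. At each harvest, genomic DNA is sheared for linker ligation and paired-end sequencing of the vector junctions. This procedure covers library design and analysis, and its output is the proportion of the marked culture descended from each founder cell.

1. Build a unique molecular identifier (UMI) into the linker as two random six-base blocks flanking a fixed anchor. Record it before trimming and reject anchor mismatches. It distinguishes molecules that happened to shear at the same position.

2. Align pairs with BWA-MEM, without a whole-read identity cutoff. This is the most important choice. A founder's reads all cover the same flank, so a local difference from the reference can make a 95% BLAT filter delete even a dominant lineage and inflate all the others.

3. Require an exact match for the first three genomic bases after the vector and, conservatively, 60 aligned bases. Retain reads overlapping repeats only at high mapping quality, with the threshold set from controls. These rules test the junction and placement while tolerating differences further along.

4. List ambiguous hits outside the clone fractions, because clustering them can create abundant false sites.

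5. Merge positions within about seven bases so that one insertion is not split. Confirm that site counts have plateaued at that window.

6. Divide each site's distinct UMIs by the sum over all sites, and calculate read and fragment fractions too. A leading site with a much lower fragment fraction has probably exhausted its shear lengths, which maximum-likelihood correction does not fully repair. For libraries without UMIs, check large clones by reads, bearing PCR bias in mind.

7. Sequence single-cell clones of independently measured copy number k, expecting k major sites near 1/k each. Dilute a single-copy clone into polyclonal DNA across 0–100%, including 50% and 75%. Select settings by mean squared error, inspect each clone for dropout, and fix the settings for all harvests.

Do not skip the controls, because these failures were characterised in one cell line and may differ in organoids. Strict identity is adequate for most clones, and fragment estimates can match or beat UMIs at 1–10% abundance.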